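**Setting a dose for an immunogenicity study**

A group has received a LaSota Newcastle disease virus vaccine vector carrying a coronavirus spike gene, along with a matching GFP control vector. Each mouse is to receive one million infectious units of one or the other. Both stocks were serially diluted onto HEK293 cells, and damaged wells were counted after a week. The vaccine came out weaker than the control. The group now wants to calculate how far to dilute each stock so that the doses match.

Titrate both stocks again on adherent Vero cells in serum-free VP-SFM before calculating any dose. A visual endpoint counts only the infections you can see. On HEK293, a GFP vector can read well while a vaccine construct causes only isolated rounding. The vaccine's titer then comes out too low, and its mice receive more virus than the controls. Vero makes infection visible as aggregates and a broken monolayer. Chicken DF-1 cells are a poor substitute because they may show nothing.

Seed 15,000 Vero cells per well in 100 µL of glutamine-supplemented VP-SFM, with three plates per stock. The next day, replace the medium with 100 µL of tenfold virus dilutions containing 1 µg/mL TPCK-trypsin, using eight wells per dilution. Give mock wells the same trypsin. Incubate at 37°C and read on days 4 and 7. A well is positive if it shows aggregates of rounded cells or monolayer disruption absent from the mocks. Use the vaccine itself as its positive control, since its aggregates may be smaller than the reporter's.

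Calculate the 50% infectious dose as log10(TCID50/mL) = x + d(S − 0.5) − log10(V). Here x is the log10 reciprocal of the last fully positive dilution, d is the log10 dilution factor, S is the sum of positive fractions from that dilution onward, inclusive, and V is the inoculum in mL. Divide the intended dose by the titer to obtain the stock volume per mouse. Each overlooked well lowers the titer by about 25%, so just two or three can double the dose delivered.

The evidence for this cell choice covers few constructs and does not separate cell effects from medium effects. Run HEK293 plates alongside to measure your own gap, allowing for a coefficient of variation near 35%. Confirm spike expression separately with an antigen-specific assay.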